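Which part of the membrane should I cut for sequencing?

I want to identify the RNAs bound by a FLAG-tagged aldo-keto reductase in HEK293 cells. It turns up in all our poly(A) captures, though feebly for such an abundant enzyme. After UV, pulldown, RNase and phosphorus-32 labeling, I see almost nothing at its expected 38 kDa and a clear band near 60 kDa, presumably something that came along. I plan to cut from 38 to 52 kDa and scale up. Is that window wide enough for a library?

Best answer: Identify the 60 kDa band before cutting, because your window could discard the RNA you want. Feeble capture may mean that a small fraction of the enzyme binds well, and that fraction can run far from the rest.

1. Run inputs and pulldowns washed in 1 M NaCl from tagged cells with and without UV, untagged cells and a known binder.

2. Image the entire membrane, then probe it for FLAG, including long exposures. Compare every radioactive band with every FLAG band. Both signals should be missing from untagged cells.

3. Look at 60 kDa without UV. An unlabeled FLAG band there means that crosslinked RNA does not explain the shift. If the band requires UV, titrate the RNase to help distinguish an RNA adduct from a crosslinked partner.

4. Exclude cleavage after lysis, since presence without UV does not establish presence in cells. See whether the band grows as lysate stands, weakens with protease inhibitors or vanishes when you tag the other end. This matters most for any label below 38 kDa.

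5. Divide each species' background-subtracted radioactivity by its own unsaturated FLAG signal. Using total FLAG would understate a form making up a twentieth of the recovered enzyme twentyfold. Estimate its cellular share from the input, as pulldown may enrich it.

6. If any condition improves capture, check that the minor form and its label rise together there.

If UV-dependent label matches a FLAG species and cleavage is excluded, cut at and just above that species, with a matching untagged slice. Process your original window separately, since a blank main band may carry RNA that the kinase labels poorly. Label with no FLAG counterpart could give you a partner's targets.

Evidence for such minor binding forms is still thin, so check the band by denaturing repurification and mass spectrometry before paying for sequencing.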